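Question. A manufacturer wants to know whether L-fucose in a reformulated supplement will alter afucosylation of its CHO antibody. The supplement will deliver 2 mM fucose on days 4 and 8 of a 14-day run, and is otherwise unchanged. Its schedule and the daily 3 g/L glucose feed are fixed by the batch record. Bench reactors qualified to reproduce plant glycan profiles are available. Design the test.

Model answer. Scale is the obvious objection, but the reactors are qualified for this readout. The plan also sets a sparse nutrient against an abundant relative, which may mask its potential. Fucose boluses can look inactive even though replacing much of the glucose feed with fucose works, whether through ratio, dose or timing. Results across labs are inconsistent, so anyone seeking useful additives should check a bolus null by replacement.

That masking misleads only when the conclusion extends to other regimens. This manufacturer is asking about one fixed exposure, and any masking at the bench will also operate in the plant.

Use ordinary boluses. Give replicate reactors 2 mM fucose on days 4 and 8 over the full glucose feed, compare afucosylation with controls against preset limits, and report the finding for that regimen.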